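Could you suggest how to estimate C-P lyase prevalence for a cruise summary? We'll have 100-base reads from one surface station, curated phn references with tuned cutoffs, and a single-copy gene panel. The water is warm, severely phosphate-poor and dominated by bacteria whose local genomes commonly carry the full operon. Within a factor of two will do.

The usual choice is phnJ alone, and a lone marker can catch more than its target. The fly driver VGAT-Gal4, for instance, labels insulin-producing cells along with the intended GABA neurons.

For such extras to dominate, though, the real target must be scarce. Where it is, phnJ can exceed its partner phnI tenfold, probably through false matches, and several subunits must be compared. In severely phosphate-poor water full of carriers, the subunits converge well enough for your tolerance.

So go ahead with phnJ. Divide its hits by gene length and mean copies per carrier, divide that by your panel's mean hits per unit length, and report the approximate fraction of cells carrying the pathway.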